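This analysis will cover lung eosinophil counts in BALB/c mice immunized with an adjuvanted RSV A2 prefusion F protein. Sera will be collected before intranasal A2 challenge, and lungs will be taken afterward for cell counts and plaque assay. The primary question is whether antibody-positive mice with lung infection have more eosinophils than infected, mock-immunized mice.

Most would use standard A2 challenge, increasing it if necessary. However, seropositive BALB/c mice rarely show lung breakthrough after the standard challenge. In Ad26-vaccinated cotton rats, tenfold more barely helps and tends to increase alveolitis, whereas borderline vaccination plus RSV B Wash 18537 works.

That remedy is untested for protein-immunized mice. We will therefore give one lot at a dose seroconverting most, but not all, mice and randomize them to 10⁵ pfu of either strain, with mock-immunized infection controls. If A2 often leaves seropositive mice culture-positive, we will keep it. If only B Wash does, we will switch and size groups from its yield.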